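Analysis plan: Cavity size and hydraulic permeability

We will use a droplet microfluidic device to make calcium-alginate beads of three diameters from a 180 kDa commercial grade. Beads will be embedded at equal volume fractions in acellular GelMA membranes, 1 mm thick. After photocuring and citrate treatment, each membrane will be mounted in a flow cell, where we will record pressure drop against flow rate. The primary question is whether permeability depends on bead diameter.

Permeability will be analyzed only after template clearance is verified, because citrate can liquefy beads while leaving long chains inside GelMA. Before beadmaking, we will shorten the alginate toward 16 kDa by stirring at 20 mg/mL and 80 °C for three days, then dialyze (3.5 kDa cutoff) and freeze-dry. Membranes will soak for 48 hours in 55 mM citrate/PBS at 37 °C.

Since findings elsewhere are inconsistent, we will image fluorescein-labeled beads of every diameter within membranes before and after leaching, alongside unheated controls. Persistent central fluorescence will trigger longer leaching and chain-length measurement.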